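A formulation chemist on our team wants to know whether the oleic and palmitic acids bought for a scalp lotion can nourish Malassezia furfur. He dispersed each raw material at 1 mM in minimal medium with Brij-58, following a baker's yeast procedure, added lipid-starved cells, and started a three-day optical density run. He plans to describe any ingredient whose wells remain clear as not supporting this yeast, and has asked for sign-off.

Clear wells would give false reassurance here. Although Brij-58 works with baker's yeast synthase mutants, starved M. furfur fails in it even when these usable nutrients are present. Any trace of growth might simply be lipid carry-over. He should rerun both materials at 1 mM in 1% Tergitol NP-40, where they normally support efficient growth, alongside a detergent-only culture that should stay clear. This behaviour is not established across strains, so sign-off should wait until he has compared the two carriers with and without pure palmitic acid.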